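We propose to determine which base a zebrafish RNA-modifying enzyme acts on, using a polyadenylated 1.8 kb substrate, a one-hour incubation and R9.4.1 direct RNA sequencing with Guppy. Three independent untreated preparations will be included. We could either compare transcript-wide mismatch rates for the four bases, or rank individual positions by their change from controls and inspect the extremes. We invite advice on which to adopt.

The first option lets four unequally reliable categories compete for the largest rise in error. Where measurements overlap, the shakiest category can win that contest whatever was altered, probably because a small disturbance next door is enough to tip it.

Here that category is uridine. On this platform, pooled mismatches can climb most at U even when cytidine carries the modification. Your enzyme's product may do likewise, and you would then assign it the wrong substrate.

I recommend the second option. Subtract each position's own control error rate, and use the spread among controls to set noise and coverage limits. Look for a base overrepresented in the top 90 or so sites, relative to the bottom 90 and the full sequence. Require that enrichment to survive other cutoffs and vanish between controls, and validate it on your substrate transcribed with known modified nucleotides.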